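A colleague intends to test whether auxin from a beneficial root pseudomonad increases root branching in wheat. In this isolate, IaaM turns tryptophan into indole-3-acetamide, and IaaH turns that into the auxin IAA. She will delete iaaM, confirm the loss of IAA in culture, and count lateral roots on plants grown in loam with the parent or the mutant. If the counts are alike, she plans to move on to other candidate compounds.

A strain missing the first enzyme of a pathway still carries the later ones. Her mutant could therefore lack IAA in a flask yet make it in loam, should plants or other microbes supply indole-3-acetamide. Similar root counts would not settle the matter.

The most valuable addition is an in-frame iaaH deletion in the same parent, chosen because its reaction comes after the intermediate that might enter. She should count roots with all three strains side by side in loam.

She should also culture each with indole-3-acetamide at a dose that does not inhibit growth, then measure IAA and root-branching activity. Solvent and intermediate-only controls are needed, particularly as plants may respond to the amide itself. If feeding restores IAA in the iaaM mutant, that mutant cannot rule IAA out. If it doesn't, bypass is less likely, though uptake and expression could differ in soil.

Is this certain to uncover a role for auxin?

No. Bypass requires both an available intermediate and working later steps. The pattern is known for DAPG in one GacA-deficient Pseudomonas protegens strain, where feeding restores production on agar and the late deletion, unlike the early one, weakens pea protection in pasteurized mix. Even there, a supply from the surroundings is unproven. Her own comparison will show whether auxin in loam follows the pattern.

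If branching falls only with the iaaH deletion, and feeding rescues only the iaaM deletion, she should suspect an outside precursor. She should then complement iaaH, compare colonization, and measure both compounds in the loam, since a stray mutation or poor establishment could also explain the loss. If both deletions reduce branching, internal synthesis is likely. If neither does, the isolate's own IAA is probably unnecessary there.

She should keep auxin on her list until the iaaH mutant has been tested in loam.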